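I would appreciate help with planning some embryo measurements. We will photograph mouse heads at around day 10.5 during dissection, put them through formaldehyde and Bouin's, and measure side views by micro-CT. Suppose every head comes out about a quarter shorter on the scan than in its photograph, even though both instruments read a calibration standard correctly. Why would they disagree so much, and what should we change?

Bouin's after formaldehyde is the telling detail. That sequence can shrink unossified heads this much and alter their shape. Dehydration by Bouin's may be responsible, though the formaldehyde could contribute.

For scans in air, use 4% formaldehyde with 5% glutaraldehyde in phosphate-buffered saline overnight at 4°C, then iothalamate meglumine for 1 hour at room temperature. Heads shrink and distort less, but still change. Results vary between labs, so compare six to ten with their fresh photographs for both size and shape. Meanwhile, take living size from your dissection images.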